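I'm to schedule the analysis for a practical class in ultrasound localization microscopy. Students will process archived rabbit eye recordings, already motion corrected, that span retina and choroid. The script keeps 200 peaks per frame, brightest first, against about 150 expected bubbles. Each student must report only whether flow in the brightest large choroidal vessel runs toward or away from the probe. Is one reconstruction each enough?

Eye movement would be most people's concern, but these frames are already registered. What catches my attention is the fixed quota, since rules made for typical signals tend to lose the weak or odd ones wholesale. Chromatin maps miss fragile nucleosomes in that way, because their DNA fragments fall below the accepted size.

Here the cap could erase the retina, probably by letting clutter and noise displace its dim bubbles. That may well happen in these maps. But to spoil an answer, the loss must touch something being asked about. The students need only the brightest choroidal vessel, whose bubbles are the ones the ranking favours, and dropping retinal detections can't reverse their direction of travel.

I'll leave the script as it stands and book time for one reconstruction per student, with direction read from the tracks in that vessel.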